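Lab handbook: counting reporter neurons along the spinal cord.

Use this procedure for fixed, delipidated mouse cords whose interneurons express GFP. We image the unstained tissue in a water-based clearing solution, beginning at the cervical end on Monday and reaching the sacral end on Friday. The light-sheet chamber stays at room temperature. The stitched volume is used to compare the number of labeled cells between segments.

The sacral segments wait four days for imaging. GFP fades during that wait even without illumination, so low power alone cannot prevent undercounting.

1. Prepare, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine and 1% EDTP (Quadrol) in water. EDTP is the key ingredient, boosting and partly preserving fluorescence. Higher doses can distort tissue. Measure pH and refractive index.
2. Try spare sections first, since weeklong protection is poorly quantified. Follow the real schedule with and without EDTP, including a pH-matched control because EDTP is alkaline. Check size and the fraction of equilibrated, background-subtracted signal remaining.
3. Keep cords in the solution at 25 °C until transparent, refreshing it daily and excluding light to avoid bleaching.
4. Mount in 2% agarose prepared in this solution, set it at 4 °C, and fill the chamber with the same solution so that EDTP stays in the tissue.
5. Image gently, then repeat Monday's first tile to see whether remaining losses affect the counts.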